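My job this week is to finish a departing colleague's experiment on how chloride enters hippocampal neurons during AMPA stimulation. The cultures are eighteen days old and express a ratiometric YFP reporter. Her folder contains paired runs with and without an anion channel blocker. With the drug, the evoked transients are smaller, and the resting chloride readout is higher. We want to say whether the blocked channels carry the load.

Writing off that higher resting value as pH would be premature. The drug might depolarize the cells enough to load them through other chloride routes.

I need the drug alone in gluconate saline containing roughly 8 mM chloride, with a pH dye on sister coverslips. If the elevation is gone, I favor influx. Otherwise, I suspect protons or optics.

I also need current clamp with drug, AMPA and both. That reveals any resting depolarization and whether smaller transients merely reflect weaker excitation. Voltage remains a tentative cause until clamping it prevents the elevation.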